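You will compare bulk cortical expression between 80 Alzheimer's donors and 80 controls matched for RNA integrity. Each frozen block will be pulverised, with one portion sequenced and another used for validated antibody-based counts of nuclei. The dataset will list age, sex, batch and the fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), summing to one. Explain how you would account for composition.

Model answer. Unequal degradation is a natural fear in postmortem tissue, but the groups are matched for it.

Adjusting for every listed population can be unwise when abundances are inferred from sets of indicators, because even a discordant set yields a number. BRETIGEA's OPC markers, which correlate at only about 0.1 in aged cortex, give unstable estimates and are usually left out on those grounds.

That problem requires a score assembled from marker expression, and these fractions come from counting nuclei. OPCs can therefore be treated like any other population. Fit uncorrected expression on diagnosis, batch, RNA integrity, age, sex and the measured fractions, omitting one, such as neurons, as the reference because they sum to one.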